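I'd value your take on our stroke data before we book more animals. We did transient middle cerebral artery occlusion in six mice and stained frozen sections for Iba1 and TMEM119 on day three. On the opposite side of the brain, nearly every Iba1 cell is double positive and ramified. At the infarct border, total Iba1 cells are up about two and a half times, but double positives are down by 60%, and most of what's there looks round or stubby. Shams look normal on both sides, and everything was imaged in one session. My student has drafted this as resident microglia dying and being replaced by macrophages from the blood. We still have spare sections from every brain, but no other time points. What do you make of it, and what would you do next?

I think the draft goes beyond the data. Activated microglia downregulate TMEM119 and become round or stubby, so resident cells that have changed state, proliferated and migrated to the border could produce this whole picture. Monocytes do enter by day three, and some microglia may die, so my bet is a mixture with a large resident contribution. Your controls make a staining failure unlikely, but neither marker establishes where a TMEM119-negative cell came from.

Use the spare sections before booking animals. I would first stain Iba1 with Ki67, and Iba1 with TUNEL, including a DNase-treated positive control. Abundant proliferation with little death would favor local expansion, although recruited cells also divide and day three could miss earlier death. Use confocal stacks to check that a TUNEL-positive nucleus belongs to the Iba1 cell, because these cells are busy eating dead neurons.

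Next, look for recruited cells with CD49d or CCR2, using RNA in situ hybridization if the antibodies are poor. Positive cells support infiltration, though CCR2 falls as monocytes mature. P2RY12 will not settle origin because it also drops with activation. In your existing images, measure TMEM119 intensity per cell against distance from the infarct, since a gradual decline would fit downregulation. Analyze core and border separately, with the mouse as the unit.

If origin is central to the paper, spend the next animals on fate mapping. I would use Tmem119-CreER with a tdTomato reporter, or Cx3cr1-CreER with about four weeks between tamoxifen and stroke so that labeled monocytes turn over. The latter also labels border-associated macrophages. Sampling days one, three and seven would cover early loss and later replacement. Without those lines, flow cytometry for CD45, CD11b, Ly6C and Ly6G gives a quicker but less definitive estimate.

For now, your student can write: “Iba1-positive cells accumulated at the infarct border while TMEM119-positive cells declined, consistent with microglial activation, monocyte infiltration or both.”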